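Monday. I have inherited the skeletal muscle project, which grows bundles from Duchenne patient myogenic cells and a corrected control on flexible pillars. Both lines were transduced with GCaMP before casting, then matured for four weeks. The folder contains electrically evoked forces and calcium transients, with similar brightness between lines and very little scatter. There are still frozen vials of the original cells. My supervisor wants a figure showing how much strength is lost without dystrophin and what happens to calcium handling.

What bothers me is that abnormal Ca²⁺ entry contributes to dystrophic damage, and every bundle has spent a month making a Ca²⁺-binding protein. That could partly treat the patient bundles while costing the controls some force. Equal brightness and low scatter would not reveal it. The evidence for such rescue is limited and comes from phospholamban heart tissue, so here the bias could be absent or reversed. I have to measure it.

Above all, I need bundles without the sensor. I will thaw both lines and split each batch into untransduced, empty-vector and GCaMP arms, beginning with eight bundles apiece, matching viral doses and repeating with independent batches.

Pillar deflection gives force in every arm, provided I hold age, stimulation and external Ca²⁺ constant. For each arm, R will be mean patient force divided by mean corrected force. The figure's headline will be 1 − R from untransduced bundles.

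Comparing empty-vector with untransduced bundles will show what transduction does. Then I = R(sensor) / R(empty vector) will show what GCaMP adds, with I above one meaning a masked deficit. I will take its confidence interval from the genotype-by-vector interaction on log force, allowing for batch. Only an interval excluding meaningful distortion would justify pooling, or dropping arms in future. I will also plot raw forces to see whether patient bundles rose, controls fell, or both.

The GCaMP transients may describe rescued muscle. I will compare them with sensor-free cells briefly loaded with Fura-2, accepting its short-lived buffering. Alongside amplitude and decay constant, I want time to 80% decay to catch late slowing.

If I see rescue, I will try an unrelated buffer such as parvalbumin, confirm where it localizes, and assay phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts. Stress could improve without force following.

For now, my legend will say that the deficit was measured during sensor expression and may considerably understate the loss.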